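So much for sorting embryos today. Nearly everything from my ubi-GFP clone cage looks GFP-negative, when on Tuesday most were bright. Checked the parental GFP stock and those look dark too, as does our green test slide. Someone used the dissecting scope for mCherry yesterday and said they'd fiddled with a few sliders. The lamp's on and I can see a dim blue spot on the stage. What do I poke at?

Try the sliders in the excitation path first. A dim blue spot suggests a neutral density filter is in, the iris is closed down or the shutter is partly across. With the green test slide in view, open each in turn and check the lamp's intensity setting.

If the spot brightens but the slide stays dark, the mCherry emission filter is probably still in. Select the full GFP set and click it home, then check the eyepiece/camera slider. If the spot stays dim, reseat the light guide and ask yesterday's user what they moved before suspecting the bulb.

The dark slide puts the fault in the scope, so you can still sort on another one. Meanwhile, holding the embryos at 18°C will slow their development.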